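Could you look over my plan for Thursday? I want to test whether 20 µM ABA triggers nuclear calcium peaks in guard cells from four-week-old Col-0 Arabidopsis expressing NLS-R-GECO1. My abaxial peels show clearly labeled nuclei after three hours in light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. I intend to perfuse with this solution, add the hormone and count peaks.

You would risk crediting ABA with peaks caused by your buffer. As little as 20 µM CaCl₂ drives nuclear fluctuations in these cells, and 50 mM KCl does not prevent them. ABA responses are too irregular for you to sort the two out afterward.

Keep your opening incubation, but prepare a second batch with the CaCl₂ left out. Switch to it just before imaging and acquire a five-minute baseline at one frame per ten seconds. Dilute the ABA into this second batch too, so that calcium does not return with the hormone. Follow the nuclei for 45 minutes, then test the sensor with 100 mM CaCl₂ for five.

Express each trace as (F − F₀)/F₀, using its mean baseline as F₀. Report its area and the number of excursions that rise and fall by 0.5 or more, after checking that cutoff against noise.

The evidence behind this is narrow, so spend Wednesday on full-length vehicle runs in both solutions. The batch lacking calcium should give flat traces. Otherwise, inspect your washout and focus.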